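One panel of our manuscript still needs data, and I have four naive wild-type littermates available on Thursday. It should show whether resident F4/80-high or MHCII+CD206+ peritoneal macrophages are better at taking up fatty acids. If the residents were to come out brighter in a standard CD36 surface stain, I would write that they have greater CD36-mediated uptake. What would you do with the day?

I would spend it feeding the cells labelled fatty acid. The residents will be brighter for CD36, but your sentence would be wrong, because it is the MHCII+CD206+ macrophages that take up more ex vivo.

Prepare two tubes per littermate, each with a million cells washed in warmed RPMI. Resuspend them in 200 µl RPMI plus 0.5 mM BSA, with 5 µM BODIPY C16 in one tube only. Allow 20 minutes at 37 °C, then wash twice using cold PBS with 2% FBS and 2 mM BSA. Label with a live/dead dye and your F4/80, MHCII and CD206 antibodies, and run the samples right away. Correct each subset against its own signal in the tube without BODIPY.

Drop "CD36-mediated" from the wording, since that claim would require blocking or deleting CD36. For the panel, show the corrected values as four linked pairs, label the axis "BODIPY C16 uptake ex vivo", and let those values say which subset takes up more.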